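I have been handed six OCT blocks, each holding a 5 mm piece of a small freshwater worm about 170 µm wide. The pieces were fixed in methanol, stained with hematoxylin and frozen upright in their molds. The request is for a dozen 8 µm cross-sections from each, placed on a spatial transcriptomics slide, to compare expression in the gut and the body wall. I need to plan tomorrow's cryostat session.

With something this slender, my first thought is whether it froze at a slant. That matters when cutting lengthwise, because one degree over 5 mm puts one end nearly 90 µm deeper than the other, which is half this worm's width. For a full longitudinal series, I would cut a flat bed of OCT on the chuck and re-embed the piece on it.

These are cross-sections, though. The blade will pass through the whole width whether or not the worm leans a little. Even a five-degree lean stretches the profile by less than half a percent, and the gut still sits inside its ring of body wall. A dozen sections use only 96 µm of the 5 mm available. Digging the pieces out would add handling and a chance of warming for no useful gain.

I will mount the blocks as they are, align each face with the blade and trim until the stained dot appears. Once a test section shows a complete ring, I will collect twelve, keeping their OCT margins from overlapping.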